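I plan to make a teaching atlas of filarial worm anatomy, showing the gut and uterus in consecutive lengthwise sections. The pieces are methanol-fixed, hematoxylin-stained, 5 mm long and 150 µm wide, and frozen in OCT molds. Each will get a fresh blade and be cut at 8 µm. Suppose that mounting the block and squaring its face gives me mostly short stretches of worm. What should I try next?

Most people would blame a dull edge, but you will be using a fresh blade each time.

Look instead at what you are squaring. You adjust the outside of a block in order to position something long and slender inside it. Whenever an object is aligned through its packaging, any angle between the two survives the adjustment, and length turns a small angle into a large offset.

Your worm need not have frozen parallel to the mold bottom. At 1°, one end lies about 87 µm deeper than the other, and a possible 18 full-length sections become 8. At 1.7° there are none. A short profile that moves along the worm from section to section would point to tilt, and separate islands to bowing. You could discard perfectly good specimens as broken, and capping the block with more OCT would change nothing.

Try re-embedding the worm on a surface that the blade has already made. Freeze plain OCT on the chuck and section it until you have a complete flat larger than the piece. Lock the head angle and mark the chuck's rotation. Recover the worm cold, following the stain, and remove as much old OCT as you can, since a lump underneath would tip it again. Lay its whole length on the flat, cover it with a little chilled OCT, and freeze at once without melting the bed. Retract the head, reseat the chuck at its mark, and let the temperature settle. Rehearse on a spare, looking for both ends to appear within a few sections of each other.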